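A synthetic chemist would naturally assume that removing protecting groups only takes pieces off. But when bromotrimethylsilane unmasks an ethyl phosphonate and an amine in one flask, the liberated ethyl bromide can put an ethyl group onto the nitrogen, even at room temperature. Thiol-bearing silica with triethylamine is added, and probably traps it.

The broader point is that a reaction mixture acts on every susceptible site. The intended product then falls short, and close relatives make up the balance.

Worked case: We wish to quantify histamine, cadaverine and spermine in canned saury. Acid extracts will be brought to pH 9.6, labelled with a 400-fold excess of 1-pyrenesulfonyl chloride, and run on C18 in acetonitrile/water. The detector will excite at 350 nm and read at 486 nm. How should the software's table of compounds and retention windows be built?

Begin by inspecting each analyte for a site that, like the unmasked nitrogen, permits an unplanned outcome. Cadaverine and spermine are linear and give one fully labelled product each. Histamine has an imidazole ring, whose tautomers probably accept the label at different positions. A table with three entries would reject some histamine as impurity and could assign some to cadaverine.

A scavenger is no help here, because the labelling reaction itself appears to make the variants. Nor can their number be deduced, since tautomerism readily accounts for only two.

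Histamine can actually give three widely separated peaks, all doubly labelled and all showing excimer emission from paired pyrenes. Build the table from single-amine standards, comparing each complete chromatogram with a reagent blank. Give a window to every histamine peak that increases with concentration, confirming an ion near m/z 640 if possible. Expect the last just after cadaverine, and adjust the gradient until their resolution reaches 1.5. Finally, group the histamine windows so that the software adds their areas for both calibrants and extracts.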